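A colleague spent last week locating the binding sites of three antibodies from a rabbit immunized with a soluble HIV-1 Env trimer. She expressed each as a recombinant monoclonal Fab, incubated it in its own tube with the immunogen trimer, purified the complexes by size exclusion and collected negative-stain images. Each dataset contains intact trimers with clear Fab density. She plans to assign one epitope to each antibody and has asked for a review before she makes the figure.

An electron microscopy map shows only those Fabs that occupy enough intact particles to be sorted into a class. With polyclonal serum, a map on the immunogen-matched trimer can therefore omit real responses, particularly at conserved gp41 sites. Dominant strain-specific antibodies may obscure scarcer ones, or some antibodies may break the trimer apart, although neither explanation is established. To list an animal's epitopes, one complexes its Fabs separately with the matched trimer and a related heterologous trimer, then combines the findings.

Here, however, each tube contains one monoclonal Fab. There is no mixture in which a minor specificity could hide, and every Fab is already visible on intact trimers. The immunogen is the right probe, and a second trimer is unnecessary for locating these sites. She should finish in the usual way.

1. Classify each dataset in two dimensions, discarding junk and retaining a range of views.
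2. Run three-dimensional classification from a low-pass-filtered, unliganded trimer, so that the reference cannot introduce Fab density.
3. Refine the Fab-bound classes and check that they agree with the class averages.
4. Dock a trimer model and a Fab model into each map, and record the footprint, angle of approach and number of Fabs bound.
5. Name each epitope by region, because negative stain does not resolve individual contacts. If a claim depends on a particular residue or glycan, test binding to the corresponding mutant protein.

Her preparation is sound, and the figure can go ahead. Its legend should identify the trimer and describe the results as the binding sites of these three antibodies, which is exactly what she set out to determine.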